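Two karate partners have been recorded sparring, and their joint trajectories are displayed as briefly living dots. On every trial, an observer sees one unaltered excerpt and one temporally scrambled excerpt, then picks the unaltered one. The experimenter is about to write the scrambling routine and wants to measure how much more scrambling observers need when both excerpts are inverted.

Thresholds reflect how different the alternatives look. Joints sharing a delay keep their relative motion, so delaying whole limbs presumably leaves two human-looking displays. Inversion degrades both, giving a threshold ratio near one.

Unequal delays inside a limb destroy that relative motion, leaving only the target looking human, which helps mainly upright. Hence, display three limbs, draw delays a, b and c, and give every limb's three joints a fresh permutation of them. Inversion should now approximately double the threshold. The evidence is slim, so check both schemes in a pilot.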